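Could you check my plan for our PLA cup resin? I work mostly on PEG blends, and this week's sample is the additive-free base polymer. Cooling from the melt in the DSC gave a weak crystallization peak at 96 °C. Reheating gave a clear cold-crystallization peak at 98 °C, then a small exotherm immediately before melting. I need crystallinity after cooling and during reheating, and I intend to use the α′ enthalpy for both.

The heat needed to melt PLA crystals depends on their form and temperature, with α′ taking about a quarter less than α near your peaks. That causes trouble in blends with roughly 10–17% PEG. They can form α below 100 °C and then quietly gain α′ on reheating, so an α′ reading exaggerates their crystallinity.

Your sample contains no plasticizer to shift α formation downward. Its weak cooling peak and distinct cold crystallization both lie in the ordinary α′ range, so go ahead as you intended.

1. Turn the heat flow from each run into specific heat, and extend the liquid heat capacity downward as your baseline.
2. Integrate the excess between the melt and each temperature to get H(T), the melting enthalpy of the crystals then present. Your PLA mass fraction is 1, so no composition correction is needed.
3. Along the cooling run, divide H(T) by Δhα′(T) = 20.9 + 0.74T − 0.0011T², in J/g with T in °C. Quote the highest value. Any apparent drop on further cooling is ascribed to rigid amorphous material.
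4. Use the same divisor for reheating, through cold crystallization and up to the small exotherm. Old and new crystals share one form, so there is nothing to separate.
5. That exotherm is α′ turning into α. Above it, change the divisor to Δhα(T) = 45.7 + 0.74T − 0.0011T².
6. Make sure H matches between the runs just above the glass transition, and revisit the baseline if it does not.
7. Check the area of the small exotherm. Expect roughly 1 J/g for every ten percentage points of α′.

In your report, say that you assigned α′ from the thermal behavior, which an X-ray pattern could confirm if required. Include the two equations as well, because other enthalpy calibrations would put the crystallinity higher.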